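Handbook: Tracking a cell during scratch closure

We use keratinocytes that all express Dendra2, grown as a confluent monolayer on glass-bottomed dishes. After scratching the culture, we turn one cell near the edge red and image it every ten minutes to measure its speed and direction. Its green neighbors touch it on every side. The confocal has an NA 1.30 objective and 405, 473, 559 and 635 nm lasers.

Use ordinary 405 nm conversion. This light marks unwanted cells when they lie in the beam's cone above or below the target, and stacked tissue therefore calls for primed conversion with blue and red light. In a monolayer, the cone meets only glass and medium outside the target, so tighter axial confinement gains nothing.

1. Find the cell with dim 473 nm light to limit bleaching, and record both channels as a baseline.
2. Focus on its center and draw a small region well inside its outline. The margin protects the cells beside it.
3. Scan the region briefly with low-power 405 nm light. This converts Dendra2 efficiently, so short exposures usually suffice.
4. Check the red signal with 559 nm excitation, and repeat only until the cell is easy to follow. Extra violet light can stress it.
5. Confirm that adjacent cells remain green, since a misplaced region could mark two cells.
6. Start the time series at low imaging power to preserve the label, and calculate speed as path length divided by elapsed time.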